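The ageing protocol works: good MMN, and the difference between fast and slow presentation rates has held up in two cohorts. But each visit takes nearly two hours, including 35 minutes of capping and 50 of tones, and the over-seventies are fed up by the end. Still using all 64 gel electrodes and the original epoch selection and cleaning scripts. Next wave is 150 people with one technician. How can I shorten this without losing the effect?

Cut the cap first. Fz, FCz, Cz, F3, F4, both mastoids and eye channels should take about ten minutes. ICA works poorly with so few channels, so use regression for blinks.

Then see what the old scripts discard. If they keep only the standard before each deviant, demand long preceding runs or reject every blink, recovering those trials could buy you a shorter recording. For example, with 15% randomly placed deviants, requiring two identical preceding tones instead of five nearly doubles the usable deviants, though it may alter your rate effect.

Rehearse this on your existing data using the reduced montage and the first 50%, 65% and 80% of each rate condition. Choose the shortest version that gives adequate power for the rate difference in one cohort, then confirm it in the other. Check split-half reliability too if you need individual scores.

Keep the rates themselves unchanged. If the tones can't shrink, you've still saved 25 minutes, enough for a tea break.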